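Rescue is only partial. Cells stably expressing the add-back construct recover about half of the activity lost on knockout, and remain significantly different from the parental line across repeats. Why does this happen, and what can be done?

The likeliest cause is that the add-back isn't expressed like the endogenous gene. Stable pools often contain drug-resistant cells that make little or no protein, so 50% activity may mean full rescue in half the cells. The level per cell can also be too low, or high enough to disrupt a complex. Start with a western beside the parental line, using an antibody against the protein itself, plus flow or immunofluorescence. If expression is patchy, sort the cells or link the marker through an IRES or 2A, and use EF1α or PGK if CMV is silencing. A doxycycline titration will settle the dose. If Cas9 and the guide are still present, make sure the cDNA carries silent mutations that prevent cutting.

Next, the construct may be only partly functional. A tag can interfere with activity or localization, and one cDNA may not replace several isoforms. If expression is uniform and near normal, sequence the insert and compare an untagged version and any other major isoform your cells express.

Third, part of the deficit may be unrelated to your gene. A knockout clone can differ from its parental population through clonal variation, adaptation or off-target editing. Rescue two or three independent clones, ideally from different guides, and assay several control clones too. If the controls vary as much as your remaining gap, the parental line is the wrong benchmark. A fresh knockout pool tested soon after editing is a quick way around both clonal effects and adaptation.

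For the next run, put empty vector into both parental and knockout cells, include an inactive mutant if you have one, and keep the assay in its linear range. If the gap persists and matters, repair the endogenous locus or use a degron with washout.

Partial rescue is common, and a reproducible increase over empty vector still supports a role for the gene. Report the fraction recovered with its confidence interval.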